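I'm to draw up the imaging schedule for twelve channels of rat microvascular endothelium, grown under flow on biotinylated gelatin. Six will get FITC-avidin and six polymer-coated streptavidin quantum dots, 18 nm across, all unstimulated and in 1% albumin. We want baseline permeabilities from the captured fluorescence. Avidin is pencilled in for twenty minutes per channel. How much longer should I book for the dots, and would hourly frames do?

Booking longer means I'm estimating one probe's speed from another's by diameter alone. That assumes both must squeeze through the same openings. If either has another way across, the sieve no longer sets its rate, and my estimate could even point the wrong way.

Avidin uses the junctions. These dots appear to go through the cell bodies, which offer far more area. Their coating may be why, though that's unproven. Hourly frames would therefore sample my faster tracer most sparsely, and a long run might fill the capture sites and flatten the slope I need.

Size only ranks tracers that share a route, and in these cultures I should plan for the dots' apparent permeability to be about four times avidin's. Both get the same slot, then: about 0.1 µM tracer, a luminal reading, and a frame every two minutes for twenty minutes, flushing briefly before each. Beforehand I'll check linearity and spare binding capacity in cell-free channels. The extra booking goes to overlaying deposits on cell outlines, and to a biotin-free channel to tell captured dots from dots held in cytoplasm.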